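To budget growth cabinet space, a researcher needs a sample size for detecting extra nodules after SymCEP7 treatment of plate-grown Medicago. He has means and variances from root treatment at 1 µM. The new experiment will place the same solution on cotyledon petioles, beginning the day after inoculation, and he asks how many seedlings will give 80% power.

The switch to petioles invalidates his expected gain. Root dosing loses much peptide at the endodermis, so direct delivery probably exposes shoot receptors to far more. Petiole doses of 10 pM to 10 nM promote nodulation, 100 nM does nothing detectable, and 1 µM reduces and delays it. Extra replication cannot rescue a prediction with the wrong sign.

Direct delivery also removes the roots' 48-hour lead time, but susceptibility is brief, so starting a day late probably fails. He should pilot 10 nM against water, starting at inoculation, and calculate sample size from that difference and variance.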